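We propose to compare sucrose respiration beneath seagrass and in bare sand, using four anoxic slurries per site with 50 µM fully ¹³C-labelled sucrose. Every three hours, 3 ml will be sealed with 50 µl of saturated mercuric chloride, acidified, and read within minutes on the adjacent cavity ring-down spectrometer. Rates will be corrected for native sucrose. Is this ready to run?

Review: The design puts cells and unused food in one vial and relies on a poison to keep them from reacting. Given time, any activity that escapes such a treatment adds product that gets credited to the experiment. In sediment subsamples, even this heavy mercury dose can leave cells turning labelled sucrose into ¹³CO₂, which is why stored vials need checking against substrate loss in frozen partners.

That error needs a waiting period in which to build up, however, and these vials are acidified and read within minutes. Against sampling intervals of three hours, survivors could add nothing of consequence.

I recommend running the plan as written. Regress excess ¹³C against time, allow for withdrawals, headspace CO₂ and slurry dilution, and divide by the labelled fraction of the sucrose pool.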